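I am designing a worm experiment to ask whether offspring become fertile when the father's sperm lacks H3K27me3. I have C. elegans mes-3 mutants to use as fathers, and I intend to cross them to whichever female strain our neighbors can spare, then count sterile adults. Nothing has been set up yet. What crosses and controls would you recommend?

Choose the mothers first, because they may decide whether you see anything. The reported sterility depends on mothers with one mutant mes-3 copy and two temperature-sensitive fem-2 copies. The feminizing mutation is part of the sensitization, and a borrowed female strain could hide the effect.

Build mes-3(bn35)/hT2-GFP; fem-2(b245ts) and keep it at 15 °C. A generation ahead, put L4 hermaphrodites at 24 °C. Collect their green, feminized daughters and verify that they leave no self-progeny. From the 15 °C stock, take non-green sons of heterozygous mothers as test fathers and green brothers as controls. Keep the matings and all offspring development at 15 °C.

Over three or more independent experiments, count sterile adult hermaphrodites, comparing fathers separately for homozygous and heterozygous offspring. Most test offspring of both genotypes should be sterile, and most controls fertile. Establish that contrast before altering anything.

Nobody knows why this background matters, and comparative evidence is lacking, so validate any substitute alongside it. Report the maternal genotype and temperatures, since the outcome will not establish what wild-type worms need.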